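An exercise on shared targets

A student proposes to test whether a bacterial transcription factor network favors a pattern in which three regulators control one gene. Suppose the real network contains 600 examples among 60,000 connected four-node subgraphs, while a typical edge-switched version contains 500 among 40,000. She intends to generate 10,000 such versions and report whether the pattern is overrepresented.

**1. Is the pattern more common in the real network?**

Its count is higher, 600 against 500. Its concentration, the share of connected four-node subgraphs, is lower, 1% against 1.25%. She must learn which her program tests, keep the counts from every random network, and calculate significance for each.

**2. Why won't one batch of 10,000 settle the significance?**

In directed transcription factor networks, batches that large can produce visibly different histograms and z-score p-values separated by many orders of magnitude, probably because consecutive networks are correlated. She needs four batches with distinct seeds, leaving each node's incoming, outgoing and bidirectional degrees intact. She compares their histograms, means, standard deviations and verdicts. On a mismatch, she first tries more switching between samples and repeats the comparison.

**3. What belongs in her report?**

For each batch, she calculates the fraction of networks scoring at least as high as the real one, which resolves to roughly 1/10,000. She marks any lasting mismatch unresolved and reports the four-batch spread under two headings, count and concentration.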